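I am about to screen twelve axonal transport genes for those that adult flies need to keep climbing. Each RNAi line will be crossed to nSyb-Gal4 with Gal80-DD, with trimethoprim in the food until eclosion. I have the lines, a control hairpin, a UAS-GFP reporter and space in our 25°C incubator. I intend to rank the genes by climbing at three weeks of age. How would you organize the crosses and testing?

Find space at 18°C before you start. In your incubator, drug-stabilized Gal80-DD will let substantial RNAi through, and your top hits could simply be genes needed to build axons. Cooling probably brings Gal4 activity down to a level the repressor can hold.

1. Vortex trimethoprim into molten food at 50°C to 0.29 g/L, which is 1 mM. Keep it covered at 4°C and use it within a week.
2. Raise every cross, including the control, on this food at 18°C until eclosion.
3. Shift the new adults to ordinary food at 25°C.
4. Assay at least five groups of 10–15 males per line on day 1, then every week.
5. Immunostain the reporter on days 1 and 7 to confirm induction.

Rank only lines that begin level with the control, and flag the rest for possible developmental effects. For each hit, look for axonal cargo accumulations in larvae, new adults and older adults. Neither good eclosion nor absent GFP excludes leak. The regimen has not been validated across many hairpins, so each needs its own check.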